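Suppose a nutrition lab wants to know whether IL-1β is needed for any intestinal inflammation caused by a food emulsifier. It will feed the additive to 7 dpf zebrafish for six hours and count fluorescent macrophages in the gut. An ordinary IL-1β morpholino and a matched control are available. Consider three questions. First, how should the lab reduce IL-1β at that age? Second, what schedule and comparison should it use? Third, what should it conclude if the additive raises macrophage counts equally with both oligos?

Such counts come from imaging labeled cells that gather in the intestine after feeding, so they test a gene only if it is suppressed around the time of the meal.

**1. How should IL-1β be reduced?** Put the morpholino in the water. Oligo injected into eggs wanes after about 5 dpf, whereas soaking at 6 dpf gives partial gut knockdown without gavage or a carrier. With the IL-1β oligo, it prevents myeloid accumulation after a high-cholesterol meal. An emulsifier is a different challenge, so here the approach is something to try.

**2. What are the schedule and comparison?** Immerse 6 dpf larvae in 20 µM oligo for 24 hours, and keep it present through feeding. Handle siblings identically in the matched control. Compare the additive-induced rise between the two.

**3. What would equal rises mean?** They would not rule out IL-1β, because the remaining cytokine could suffice. The lab should check delivery by seeing whether the same soak blocks the cholesterol response, and move to a null mutant if it needs complete loss.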